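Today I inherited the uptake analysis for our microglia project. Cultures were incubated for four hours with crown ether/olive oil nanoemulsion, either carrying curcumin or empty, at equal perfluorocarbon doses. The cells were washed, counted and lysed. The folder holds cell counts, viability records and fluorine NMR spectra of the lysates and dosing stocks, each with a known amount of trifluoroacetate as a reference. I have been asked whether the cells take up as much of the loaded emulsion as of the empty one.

A rushed comparison of raw peak areas would confuse the number of cells recovered with the amount each cell took up. I need to normalize to the reference and the counts.

Does the curcumin call for anything more? It would if I were measuring a dye in the same droplets. Curcumin can lower DiD fluorescence even though they are spectrally far apart, and I would then need to compare the brightness of matched loaded and empty emulsions. But these data are fluorine spectra. The signal comes from the perfluorocarbon itself, and dye brightness never enters the calculation. I can use the standard analysis.

1. I will confirm that acquisition settings match and that the relaxation delay was long enough for quantitative integration, at least five times the longest T1 with a 90° pulse. I will also check that samples were mixed before measurement.

2. I will phase and baseline-correct every spectrum in the same way, then integrate the crown ether and reference peaks.

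3. I will calculate sample fluorine atoms as (crown ether integral/reference integral) × reference fluorine atoms. The last term is three times the number of trifluoroacetate molecules added.

4. I will apply that calculation to the stocks to verify the equal doses.

5. For each lysate, I will divide by the number of cells represented in the tube. I will look over the viability records too, since dying cultures would complicate the interpretation.

6. Within each independent experiment, I will divide fluorine per cell for the loaded emulsion by that for the empty one. Then I will summarize those ratios with a confidence interval.

A ratio convincingly below 1 will mean that the cells retained less of the loaded emulsion. I can report it that way without preparing new emulsions or screening reporters.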